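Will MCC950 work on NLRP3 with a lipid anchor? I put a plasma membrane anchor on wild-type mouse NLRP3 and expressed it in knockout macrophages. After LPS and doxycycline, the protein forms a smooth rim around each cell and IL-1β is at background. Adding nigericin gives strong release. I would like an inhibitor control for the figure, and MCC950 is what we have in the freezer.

Best answer: Your cells stay quiet until they get nigericin, and that is the detail that matters. Fusions can lose MCC950 sensitivity when the added domain packs NLRP3 into clusters that signal unprompted, probably because the packing loosens the closed state that the drug holds. Your smooth rim and background IL-1β show that the anchor has relocated the protein without switching it on. Expect normal inhibition and use the tube you have.

Add MCC950 at 0.1, 1 and 10 µM, with a matched vehicle, 30 minutes before LPS and doxycycline. Keep it present through your usual nigericin step, including any medium change. Run unanchored wild-type NLRP3 on the same plate, and include wells without nigericin to show the baseline. Report IL-1β as 100 × treated/vehicle, using each construct's own vehicle wells.

Both lines should show a dose-dependent fall, which you can read in the ordinary way as inhibition of NLRP3. You do not need extra inhibitors or new mutants for this figure.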